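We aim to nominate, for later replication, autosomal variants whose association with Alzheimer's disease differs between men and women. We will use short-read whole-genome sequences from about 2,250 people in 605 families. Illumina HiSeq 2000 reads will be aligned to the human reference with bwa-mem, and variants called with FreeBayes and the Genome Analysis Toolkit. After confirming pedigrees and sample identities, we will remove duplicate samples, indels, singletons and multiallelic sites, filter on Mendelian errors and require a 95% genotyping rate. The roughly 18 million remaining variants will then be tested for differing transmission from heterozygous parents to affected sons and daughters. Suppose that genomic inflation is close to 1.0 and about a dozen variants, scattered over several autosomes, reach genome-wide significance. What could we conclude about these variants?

Transmission tests protect against population stratification, and inflation near 1.0 indicates that most statistics are well calibrated. Neither excludes errors at a dozen sites among 18 million. Because we are comparing sons with daughters, the errors that matter are those that depend on sex.

Short-read alignment produces just such errors. Some autosomal segments have near-identical copies on X or Y, and reads from those copies can be placed on the autosome, especially where the reference is incomplete. A difference carried on Y then makes fathers and sons look heterozygous while mothers and daughters look homozygous. This mimics an allele transmitted always to sons and never to daughters. A variant in a father's X-linked copy can give the reverse pattern. Either can be highly significant without any connection to Alzheimer's disease.

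Our filters would not reliably remove these calls, since they can be biallelic, well genotyped and consistent with Mendelian inheritance. A few hits scattered across autosomes, with normal overall inflation, is what we would expect from them.

We will therefore test each hit for a genotype difference by sex in unaffected relatives or population samples, where a mapping artifact should persist. We will also search its flanking sequence against complete X and Y assemblies, compare depth and allele balance between the sexes, and check for support from linked variants in unique sequence. Survivors will be genotyped with a locus-specific assay. Replication in another short-read cohort cannot replace these checks, because the same misalignment would recur.

On significance alone, we could not conclude that these variants affect disease differently in men and women. Many, possibly all, are likely to be misplaced sex-chromosome sequence, and we will nominate only those confirmed as true autosomal variants.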